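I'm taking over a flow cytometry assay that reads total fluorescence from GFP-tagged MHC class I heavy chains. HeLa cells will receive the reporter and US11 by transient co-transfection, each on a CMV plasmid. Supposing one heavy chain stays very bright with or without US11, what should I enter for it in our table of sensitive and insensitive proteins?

Ordinarily I'd read unchanged fluorescence as insensitivity, but CMV-driven class I can stay largely stable in these cells even when it is a US11 substrate. Using a cytometer doesn't change that. I need fivefold and twentyfold reporter dilutions, each with and without constant US11, and filler to balance the DNA. If proportional loss increases, I'll adopt the dimmest reliably measurable condition. An entry of "insensitive" requires persistence in dimmer cells, degradation of a sensitive control, and a chase without US11-dependent turnover. For now, I'd enter "undetermined" and run the dilutions.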